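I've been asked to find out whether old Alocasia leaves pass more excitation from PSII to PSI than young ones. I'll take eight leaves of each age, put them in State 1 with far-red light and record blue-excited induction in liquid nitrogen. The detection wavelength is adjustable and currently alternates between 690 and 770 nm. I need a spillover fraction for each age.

Ordinarily I would divide Fv/Fm at 770 nm by Fv/Fm at 690 nm, trusting that so red a channel escapes PSII. But direct PSII emission mimics spillover, and moving outwards doesn't keep lowering the estimate. Under these conditions Alocasia has an Fv/Fm trough around 750 nm, beyond which apparent spillover grows. A PSII tail outlasting the PSI band is one possible reason.

So my first session goes on measuring R = Fv/Fm at 690 nm and at 730, 740, 750, 760, 770 and 780 nm. I'll try the lowest point for PSI, and quote 770 nm alongside it if that reads higher.

Then I need S = [R(λ)/R690 − γ]/(1 − γ), with γ the part of Fm emitted directly by PSII. It's a sizeable correction, since γ = 0.15 would turn 0.38 into 0.27. I'll cover 0–0.20, remembering that this is only a working range for 760 nm.

Old and young leaves needn't share a γ, and forcing them to would lock in their order. I'll call old leaves higher only if their lowest S exceeds the young leaves' highest.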